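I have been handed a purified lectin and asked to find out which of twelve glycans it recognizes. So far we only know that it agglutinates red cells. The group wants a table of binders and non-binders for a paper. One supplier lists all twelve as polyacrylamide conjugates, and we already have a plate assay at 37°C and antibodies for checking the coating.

The non-binder column will take the most work. With that single set, a blank well could mean either the wrong sugar or an unsuitable spacer, density or carrier. Staining would only show that the antibody can reach the glycan.

So I will buy each candidate on both polyacrylamide and human serum albumin, plus both bare carriers. Evidence for carrier effects is thin and favors neither in general, but the pairs will show whether they matter here.

I will coat them side by side at about 10 µg/ml, verify coating and titrate the lectin at 37°C and at 4°C, where weak binding may emerge. After subtracting each carrier's background, I will compare glycans within that carrier. Then I will confirm hits by soluble competition and check the pattern on glycosyltransferase-transfected cells against empty-vector controls.

Reproducible, specific signal on either carrier counts as binding, with the conditions named. I will write "no detectable binding" only if both fail at both temperatures with working controls. A negative that rests on one carrier, or that the cells contradict, stays unresolved.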